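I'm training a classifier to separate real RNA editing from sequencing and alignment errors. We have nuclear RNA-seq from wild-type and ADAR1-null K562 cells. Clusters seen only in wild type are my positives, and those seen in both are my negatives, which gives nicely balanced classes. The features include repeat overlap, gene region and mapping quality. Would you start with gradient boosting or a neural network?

Boosting is a reasonable start, but the labels matter more. ADAR2 remains in those null cells and can keep editing repeats across most edited transcripts, chiefly in introns. Your negatives may therefore teach either model that real intronic editing is noise.

Sequence cells lacking both ADAR1 and ADAR2, then relabel. Keep the wild-type cluster coordinates fixed and calculate G/(A+G) over their reference adenosines in each genotype. A positive loses at least 85% of its wild-type value in the double knockout, even if it persists in the ADAR1-null sample. A negative stays essentially unchanged. Withhold intermediate and thinly covered clusters from training and testing. If negatives become scarce, use class weights.

Until then, take reproducibly reduced clusters as ADAR1-dependent positives and demonstrated variants or misalignments as negatives. Leave other persistent clusters unlabeled.

ADAR2's contribution is not consistent across laboratories, so test it in your K562 data. Run discovery on the null sample alone. A clear surplus of A-to-G and T-to-C clusters over identically filtered C-to-T and G-to-A clusters indicates surviving editing.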